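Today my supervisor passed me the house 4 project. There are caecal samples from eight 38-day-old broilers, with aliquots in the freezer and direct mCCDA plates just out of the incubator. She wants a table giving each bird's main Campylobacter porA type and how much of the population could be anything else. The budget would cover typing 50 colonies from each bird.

Ordinarily I would type 50 colonies and, if they agreed, put everything else below 1 − 0.05^(1/50), about 6%, but that treats pickable colonies as a fair sample. They can misrepresent even their own plate, and a unanimous winner might account for just a fifth or so of caecal reads. I will spend the money on deep porA amplicon sequencing instead, running each frozen aliquot beside a sweep of its entire plate, confluent zones and all. The aliquots will supply the table's proportions, and the sweeps will reveal which types grew. Any picks will serve only as isolates.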